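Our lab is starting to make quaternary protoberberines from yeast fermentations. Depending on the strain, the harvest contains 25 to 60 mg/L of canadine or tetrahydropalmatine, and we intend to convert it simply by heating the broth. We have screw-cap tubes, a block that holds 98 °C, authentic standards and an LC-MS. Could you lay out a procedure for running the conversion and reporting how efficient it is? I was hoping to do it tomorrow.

Your readings will arise from a four-electron oxidation that proceeds in stages. The substrate signal is lost at the first stage, and the material probably lingers in partly oxidized forms before becoming product. After four hours most substrate can be gone with only about a quarter of that showing as product. Counting consumption as yield would flatter the result, while calling the gap degradation would abandon recoverable material. Allow more than tomorrow, because 36 hours can give around four times as much product.

1. Assay unheated broth for substrate, S0, and product, P0. Harvests can already contain plenty of product, which must not be credited to heating.

2. Extend your product calibration to the theoretical maximum, which in mg/L is about 0.99 × S0 + P0.

3. Fill replicate tubes to the same level, leaving air above the liquid, and cap them. Hold them at 98 °C and remove sets at 4, 12, 24, 36 and 48 hours.

4. Convert all readings to molar units. With remaining substrate S and product P, consumption is 1 − S/S0, net yield is (P − P0)/S0, and the unaccounted pool is S0 − S − (P − P0). Regard that pool as possible product for now.

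5. Finish when product no longer climbs beyond replicate error between samples many hours apart. This step matters most, and one extra hour is too short to reveal a slow rise. Once product is level or falling, count the remaining deficit as loss.

6. Test the explanation, which is inferred, by checking that late product gains outstrip substrate losses. You can also look for dihydro species at m/z 338 for berberine or 354 for palmatine.

7. Report each broth's net yield with its heating time. It may lie anywhere from about a third to 80%.

The evidence is limited, and 36 hours is not a proven optimum. Repeat the series whenever vessel, aeration, medium or temperature changes, and do not apply these figures to enzymes, added oxidants or heat-sensitive products.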